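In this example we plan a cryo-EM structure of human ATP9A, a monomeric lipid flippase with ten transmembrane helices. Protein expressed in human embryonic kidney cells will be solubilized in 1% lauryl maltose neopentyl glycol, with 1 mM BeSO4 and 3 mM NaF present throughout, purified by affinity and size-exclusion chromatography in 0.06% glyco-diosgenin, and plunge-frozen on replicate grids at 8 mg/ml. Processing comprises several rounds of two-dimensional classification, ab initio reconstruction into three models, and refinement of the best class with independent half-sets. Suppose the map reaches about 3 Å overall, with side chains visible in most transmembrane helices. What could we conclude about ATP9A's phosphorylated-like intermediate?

Your BeSO4 and NaF should form beryllium fluoride, which mimics phosphate on the catalytic aspartate and normally gives an E2P-like state. At about 3 Å you can check this from the density at that residue and the position of the actuator domain, so misassigning the chemical state is a small risk.

The larger question is whether one chemical state means one conformation. Beryllium fluoride restrains the cytoplasmic domains, but need not lock the lipid pathway. In flippases, the first few transmembrane helices move to open and close that pathway, and ATP9A lacks the CDC50 partner that braces many of its relatives. Open and closed forms could well coexist in detergent. Two-dimensional classification and three ab initio models mainly separate good particles from junk and gross shape differences, so forms differing by a few ångströms in two helices would probably enter the same best class.

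Independent half-sets do not cancel that error. Both contain the same mixture and will agree on the same average. The rigid majority of the protein can deliver 3 Å overall and side chains in most helices while the gate is blurred, or shows only its commonest position. A minority of roughly a quarter of the particles could go unrecognized, and the few poorly resolved helices may be the ones that matter most.

You could therefore conclude that you have a consensus structure of detergent-solubilized, beryllium fluoride-bound ATP9A, probably E2P-like and reliable where the local density is good. You could not yet conclude that the intermediate has a single structure or a particular gate state, and I would suspect mixed conformations if the weak helices line the lipid pathway. Run three-dimensional classification without alignment, masked on the membrane domain, or variability analysis, including any other protein-like classes. Then refine the subsets separately and compare their gates and lipid density before proposing a mechanism.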